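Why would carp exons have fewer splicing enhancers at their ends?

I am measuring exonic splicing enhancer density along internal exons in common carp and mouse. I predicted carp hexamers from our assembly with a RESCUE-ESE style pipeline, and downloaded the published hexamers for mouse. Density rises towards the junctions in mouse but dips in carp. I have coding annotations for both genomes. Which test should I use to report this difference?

Best answer: Test the carp list first, because a species' own predictions can mislead. Zebrafish's are mostly C-rich and favour amino acids avoided near its boundaries, whereas many verified enhancers are A-rich.

Compare your list's base composition with coding sequence and verified enhancers. Then, without motifs, regress each amino acid's frequency on distance from the junction over codons 2 to 34. Rank-correlate those slopes with each amino acid's over-representation in your hexamers, expecting a negative value. If carp and mouse slopes agree but your list is compositionally odd and correlates positively, rescan both with one list that passes.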